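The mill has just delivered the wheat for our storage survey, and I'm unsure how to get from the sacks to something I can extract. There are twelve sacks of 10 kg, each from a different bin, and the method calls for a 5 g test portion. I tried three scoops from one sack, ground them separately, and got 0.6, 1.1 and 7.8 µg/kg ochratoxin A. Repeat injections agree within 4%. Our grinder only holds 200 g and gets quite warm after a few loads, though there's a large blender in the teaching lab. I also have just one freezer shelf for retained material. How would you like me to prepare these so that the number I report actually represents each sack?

I'd mill each whole sack, then slurry a large subsample. Ochratoxin A sits in a few heavily contaminated kernels, which explains why your scoops disagree while the injections agree. Grinding before dividing spreads those kernels out.

1. Ask the mill or a feed lab to grind each sack to wholemeal, below about 1 mm, keeping all the bran. Clean between sacks, and use dust extraction and a fitted mask.

2. Mix the meal thoroughly and riffle it down to about 1 kg, or combine fifty 20 g increments from a shallow layer. Take a separate portion for moisture.

3. Blend 1 kg with 1.5 kg of water for three to five minutes, until smooth. Work in batches and combine them if necessary. Check that the blender is never used for food.

4. Immediately weigh out 12.5 g portions, each equivalent to 5 g of wheat. Count their 7.5 mL of water as part of your extraction solvent. For 60:40 acetonitrile and water, adding 12 mL of acetonitrile and 0.5 mL of water gives a nominal 20 mL. Check recovery with a spiked slurry.

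5. Freeze six portions and 200 g of dry meal per sack at −20 °C the same day. That totals about 3.3 kg, which should fit your shelf. Keep the remainder cool and dry until you've reported.

Try this first on the sack you've already tested, making three independent slurries and extracting each twice. A relative standard deviation within about 15% is reasonable. Disagreement within a slurry calls for longer blending, while disagreement between slurries calls for finer milling or better mixing.

If you can't borrow a mill, riffle out 2.5 kg of grain, grind it in 200 g loads and slurry all of it, accepting greater sampling uncertainty. Let the grinder cool between loads, although mild warmth won't harm ochratoxin A. How well each result represents its bin still depends on how the sack was filled.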